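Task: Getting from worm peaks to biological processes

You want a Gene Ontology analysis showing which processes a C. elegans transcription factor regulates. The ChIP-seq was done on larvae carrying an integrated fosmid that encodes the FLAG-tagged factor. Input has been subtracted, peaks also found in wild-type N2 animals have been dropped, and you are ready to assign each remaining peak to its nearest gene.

Likely trouble: Genes carried on the fosmid can masquerade as targets and skew the enriched terms. False peaks may pack their native region despite both controls, probably because extra copies amplify background.

Fix: Before assigning genes, exclude peaks across the clone's entire span. Find the motif in the remainder, then recover only independently supported peaks, such as sharp summits with strong matches that are rare by chance. Significance and reproducibility do not qualify.

Check: The effect is not widely tested, so compare the span's original peak count with equally long neighboring windows.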